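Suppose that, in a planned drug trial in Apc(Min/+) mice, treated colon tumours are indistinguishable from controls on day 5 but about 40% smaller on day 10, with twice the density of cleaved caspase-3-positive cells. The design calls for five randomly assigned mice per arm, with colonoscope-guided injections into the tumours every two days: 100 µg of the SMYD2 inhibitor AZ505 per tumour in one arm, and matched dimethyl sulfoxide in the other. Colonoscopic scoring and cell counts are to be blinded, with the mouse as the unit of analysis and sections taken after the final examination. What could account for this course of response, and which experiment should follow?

The obvious reading is that AZ505 increases apoptosis and that the resulting cell loss takes time to change tumour size. By day 5, tumours have received only about three doses, and a modest reduction in net growth would be hard to see by colonoscopy. A steady effect could accumulate to 40% by day 10 without any delayed switch, although the terminal sections cannot date the onset of apoptosis.

Needle injury and dimethyl sulfoxide can both kill cells, but the arms share them, while randomisation, blinding and analysis by mouse guard against biased comparisons. Five mice per arm leave the effect size imprecise. The main open question is whether a high local dose acts through SMYD2 or another target.

The next experiment should therefore inducibly delete Smyd2 in established Apc-mutant tumours, with and without AZ505, measuring size, cleaved caspase-3 and Ki-67 at early and late times. If the drug acts on target, deletion should mimic it and leave it little additional effect. Meanwhile, the supported interpretation is that AZ505 progressively restrains tumour growth, probably in part through apoptosis.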